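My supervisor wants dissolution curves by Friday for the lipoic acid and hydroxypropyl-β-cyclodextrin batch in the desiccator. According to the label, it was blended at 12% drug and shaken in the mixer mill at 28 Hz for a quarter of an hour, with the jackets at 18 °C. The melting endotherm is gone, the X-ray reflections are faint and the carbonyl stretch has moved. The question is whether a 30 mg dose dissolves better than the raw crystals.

The label suggests 250 mg per vessel, but it only tells me what went into the jar. Lipoic acid melts at around 60 °C, and cold jackets do not stop momentary heating at each collision. I could be short by something like two fifths and still see those same traces. Complete dissolution would then appear to stall near 60%. That figure rests on little evidence, so I need my own number.

I will therefore start with content. I will sonicate three portions and an unmilled mixture in equal parts methanol and water, filter them, and run HPLC at 215 nm. Intact drug divided by powder mass gives my loading, and 30 mg divided by that loading is what I weigh.

If it is well under 12% after allowing for moisture, I will extract longer and test washings from the jar and balls. If the gap remains, I will propose spray-drying or freeze-drying, because a bigger scoop brings extra cyclodextrin and any degradants. After the run, solution plus residue should match the assayed dose.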